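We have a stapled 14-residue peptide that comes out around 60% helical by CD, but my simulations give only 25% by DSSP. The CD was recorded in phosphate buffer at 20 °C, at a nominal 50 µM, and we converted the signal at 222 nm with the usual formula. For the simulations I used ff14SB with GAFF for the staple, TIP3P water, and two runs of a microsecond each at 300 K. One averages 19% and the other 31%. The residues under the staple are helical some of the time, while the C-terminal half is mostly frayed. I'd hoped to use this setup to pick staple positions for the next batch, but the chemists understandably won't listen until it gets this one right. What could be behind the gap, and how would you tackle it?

My best bet is the force field, particularly the staple, although sampling and CD uncertainty could both contribute.

1. Check the staple parameters. Verify stereochemistry, alkene geometry and charges. GAFF types on the backbone can lose the helical preference of the alpha-methyl residues, so use protein types and check the torsions against quantum calculations. If the tail still frays, try ff19SB with OPC water.

2. Improve the sampling. Runs giving 19% and 31% aren't well converged. Compare helical and extended starts at 293 K, ideally with REST2. If both settle near 25%, sampling isn't the explanation.

3. Measure the CD concentration by UV absorbance or amino acid analysis. Weighed peptide usually contains water and counterions, so correcting this would probably widen the gap. Check the formula's chain length correction too.

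4. Compare like with like. DSSP misses terminal residues and partial turns, which matters in a 14-mer. Recount using backbone dihedrals, or predict spectra with SESCA.

Start with the recount and parameter inspection, which take an afternoon. Then simulate the unstapled parent and measure its CD, since agreement there would implicate the staple.

For choosing positions, ranking matters more than absolute helicity. A blind ranking of three or four measured analogues should persuade the chemists more than tuning to 60%.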